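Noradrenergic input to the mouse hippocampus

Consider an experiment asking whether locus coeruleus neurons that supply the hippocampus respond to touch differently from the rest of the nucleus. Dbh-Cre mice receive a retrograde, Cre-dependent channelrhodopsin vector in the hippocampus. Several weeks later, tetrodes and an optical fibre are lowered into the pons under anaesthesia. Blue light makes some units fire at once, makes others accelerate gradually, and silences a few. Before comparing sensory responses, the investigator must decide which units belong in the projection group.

The customary test accepts only units that fire promptly and precisely after a brief flash. In this setting it can discard a third to a half of the light-excited cells, and setting slow units aside as ambiguous costs just as much. Locus coeruleus neurons charge slowly, and retrograde labelling gives small photocurrents, so a directly driven cell may need tens of milliseconds or more to reach threshold. Latency and jitter largely reflect expression strength.

Timing rules guard against synaptic excitation. Noradrenergic cells, however, appear to inhibit their untransduced neighbours. When they alone carry the opsin, **the rate increase during long pulses should decide the label**.

Pilot the repeats, spacing and statistical threshold below, then fix them.

1. Record a two-minute baseline. Look for broad spikes and a burst followed by a pause on pinching the opposite hindpaw. Search with light to reveal silent cells.
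2. Give ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart, waiting longer if firing has not recovered.
3. Compare each pulse's spike count with that of the preceding second. Tag units with a consistent rise (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms.
4. Call unaffected or inhibited units untagged if nearby responses confirm illumination. Keep "ambiguous" for poor isolation, inconsistent responses or doubtful light delivery.
5. Give twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability without withdrawing any tag.
6. Confirm that expression is confined to cells positive for dopamine β-hydroxylase, and test opsin-free mice for light artefacts.

The loss estimate rests on few cells, the evidence against indirect excitation comes from young rat slices, and results elsewhere are mixed. Check the rule in mice by collision testing some slow responders from the hippocampus. Because labelling is incomplete, the untagged group may also contain projecting cells.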